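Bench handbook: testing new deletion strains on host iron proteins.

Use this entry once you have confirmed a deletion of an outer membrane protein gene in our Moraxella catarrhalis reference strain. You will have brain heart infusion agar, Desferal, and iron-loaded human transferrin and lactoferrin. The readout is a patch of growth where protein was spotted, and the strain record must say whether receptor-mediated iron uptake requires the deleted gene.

1. Pour plates containing 10, 20, 30, 40 and 50 µg/ml Desferal. The first level that clears the lawn may still allow growth on transferrin without its receptor, which hides real requirements.
2. Spread the parent, a tbpA null and an lbpA null separately, using 100 µl of log-phase culture at OD600 0.05. Skip iron starvation, which weakens growth.
3. Spot 5 µl of each protein at 50 mg/ml, with buffer and non-host transferrin to check specificity.
4. For each protein, accept only levels where its receptor null fails and the parent thrives. This step matters most, because it ties growth to the receptor. Lactoferrin grips iron more tightly, so its range may start lower.
5. Test your deletion at both ends of each range, always beside the nulls. The top level alone can make an accessory gene appear essential.
6. Suspend each patch in 1 ml of buffered saline and read OD600 for five or six replicates to detect partial defects.
7. Suspect an indirect role if a weakened strain outgrows the null or suffers on both proteins. Check with complementation and double mutants.
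8. Recalibrate after changing strain, medium or protein dose, since the boundaries may move.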